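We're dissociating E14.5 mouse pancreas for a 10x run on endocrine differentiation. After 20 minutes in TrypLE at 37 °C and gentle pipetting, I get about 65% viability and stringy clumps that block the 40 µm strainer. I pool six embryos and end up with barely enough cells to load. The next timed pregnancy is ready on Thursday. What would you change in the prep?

Add DNase I and shorten the digestion. Stringy clumps are almost certainly DNA from lysed cells, which traps live ones and takes your yield with it on the strainer.

Dissect into cold PBS, cut each pancreas into a few pieces, and digest the pool in 1 mL of warm TrypLE with about 100 µg/mL DNase I. Add around 5 mM magnesium chloride, since TrypLE contains EDTA. Pipette gently every three minutes and stop when mostly single cells remain, aiming for 8 to 12 minutes.

Quench with cold medium containing 10% serum and spin at 300 g for five minutes, ideally in a swinging bucket. If strings persist, give it five minutes at room temperature with fresh DNase. Wash twice in PBS with 0.04% BSA to remove DNase and magnesium before loading. Use low-bind tubes and a small, prewetted strainer, and resuspend in about 50 µL, aiming for over 85% viability.

Check viability before and after washing. Early death points to slow dissection or harsh digestion, while a later drop points to handling. If intact tissue remains, try a brief collagenase step first. Below about 75% viability, sort out DAPI-positive cells if numbers allow, as dead cell columns lose too much of a small sample.

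If you can get spare embryonic tissue, rehearse before Thursday.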